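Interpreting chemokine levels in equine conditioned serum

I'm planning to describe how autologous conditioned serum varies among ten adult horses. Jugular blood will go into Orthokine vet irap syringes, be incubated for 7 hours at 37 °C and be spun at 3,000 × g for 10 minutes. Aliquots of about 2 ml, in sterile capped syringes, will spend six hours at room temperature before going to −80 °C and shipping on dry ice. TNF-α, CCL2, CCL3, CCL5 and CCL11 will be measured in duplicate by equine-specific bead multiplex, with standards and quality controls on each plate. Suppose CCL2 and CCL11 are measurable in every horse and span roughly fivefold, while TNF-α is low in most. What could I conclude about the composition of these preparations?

It helps to follow a chemokine molecule through your protocol. For seven hours it sits in warm, clotting blood, where platelets and leukocytes release mediators, and red cells and other cells bind some of them. That is part of making the product. After the spin and transfer, it sits in essentially cell-free serum, so production and cellular uptake largely stop.

The six hours on the bench could then expose it to proteases or loss to the syringe wall. However, serum is rich in protease inhibitors and carrier protein, and these small, disulfide-stabilized chemokines have already spent longer at 37 °C. To create your spread, some samples would have to lose about 80% while others lost almost nothing under identical handling, which is implausible. TNF-α is somewhat more fragile, but a modest loss would not turn a high concentration into a low one. Little further change is expected at −80 °C or on dry ice.

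You could reasonably conclude that these preparations consistently contain immunoreactive CCL2 and CCL11, that concentrations vary about fivefold among preparations from different horses, and that TNF-α is usually low. The product is therefore not uniform in composition despite uniform processing. Keep the claim at that level: attributing the chemokines to conditioning would need paired unincubated serum, calling the differences stable traits of each horse would need repeat collections, and concentrations alone do not establish activity in a joint.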